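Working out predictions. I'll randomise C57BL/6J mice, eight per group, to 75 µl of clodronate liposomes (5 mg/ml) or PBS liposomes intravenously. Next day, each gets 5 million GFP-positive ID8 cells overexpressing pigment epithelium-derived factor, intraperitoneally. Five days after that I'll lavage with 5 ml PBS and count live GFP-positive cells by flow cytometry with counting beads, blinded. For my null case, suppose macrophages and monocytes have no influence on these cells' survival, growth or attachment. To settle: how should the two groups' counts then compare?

If macrophages and monocytes are irrelevant, depleting them should leave the counts alike.

Direct killing of ID8 cells by clodronate would undo that, but it requires substantial drug to get inside them. The dose, about 0.4 mg, enters the blood a day before the cells enter the peritoneum. Liver and spleen phagocytes clear most liposomes within hours, and little crosses into the cavity. Released clodronate crosses membranes poorly and is quickly excreted or bound to bone. The tumour cells, which are not professional phagocytes, will therefore encounter negligible drug.

The null prediction holds: similar live GFP-positive counts in both groups, with a ratio near one, within mouse-to-mouse and lavage variation.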